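How can a drug that injures mouse liver barely trouble cultured liver cancer cells? Some antisense drugs probably harm mitochondria, which cells fed glucose can largely do without. Feeding galactose makes the cells depend on mitochondria, and the toxicity becomes plain. Damage is easily missed when little is asked of the damaged part.

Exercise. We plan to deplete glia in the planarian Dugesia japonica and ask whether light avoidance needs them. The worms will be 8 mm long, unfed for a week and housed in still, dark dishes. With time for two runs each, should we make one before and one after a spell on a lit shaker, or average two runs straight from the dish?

Solution. Averaging samples one undemanding state twice, and a shortfall in capacity can escape both measurements. Rest corresponds to glucose, and glia, thought to clean up after neural activity, to mitochondria. We might wrongly declare glia unnecessary.

Choose the first design. Glia-depleted planarians can avoid light almost normally when rested, yet lag or fail after prolonged stimulation. In this species that is only a suspicion, so pilot 20 minutes at 50 to 100 rpm under direct light, easing off if controls suffer. Then run five-minute assays before and immediately after the challenge, and test whether depleted worms deteriorate more than controls.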